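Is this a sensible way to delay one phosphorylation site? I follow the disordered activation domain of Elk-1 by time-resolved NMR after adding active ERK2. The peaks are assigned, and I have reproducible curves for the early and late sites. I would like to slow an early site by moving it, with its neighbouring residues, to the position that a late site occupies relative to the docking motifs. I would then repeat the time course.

Yes, go ahead with the move. Position is a reasonable thing to change in your system.

Repositioning tends to disappoint with JNK1, when the sites lie roughly 13 to 43 residues downstream of its D-motif. There, order mostly reflects the preference for serine over threonine and the flanking sequence, so a fast segment tends to stay fast wherever it goes within that range. You are using ERK2 on Elk-1, where position relative to the docking motifs does govern rates. You have no need to redesign the acceptors first.

Exchange the early and late segments, keeping the docking motifs and total length unchanged. Recheck the assignments, because peaks may shift, and run the variant beside the parent with the same enzyme batch and concentrations. Compare the times to half occupancy. Follow all the sites, since they compete for ERK2 and moving one can alter the others.

Reports on what sets phosphorylation order vary between labs, so confirm in replicate runs that your relocated site really is delayed.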